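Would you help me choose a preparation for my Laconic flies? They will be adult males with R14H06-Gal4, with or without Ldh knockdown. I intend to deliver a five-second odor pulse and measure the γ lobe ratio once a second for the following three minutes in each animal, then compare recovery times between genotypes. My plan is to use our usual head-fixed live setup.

Keep your live setup. Live imaging is avoidable work when you only want one relative genotype comparison, because Laconic still provides that in briefly cold-fixed mushroom bodies. You are following each animal second by second, however, and a fixed brain gives no dynamics. Record a baseline, deliver the odor, and track corrected YFP/CFP in the γ lobes, reading a fall as a rise in lactate. Calculate each fly's recovery time from its own trace and compare knockdowns with controls as you planned.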